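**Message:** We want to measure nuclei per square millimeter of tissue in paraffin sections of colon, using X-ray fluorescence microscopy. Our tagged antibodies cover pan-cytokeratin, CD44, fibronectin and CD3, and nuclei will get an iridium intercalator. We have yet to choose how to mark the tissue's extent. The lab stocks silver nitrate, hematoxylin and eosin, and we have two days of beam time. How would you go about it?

**Reply:** Whatever marks the area has to leave the thing you are counting undisturbed. It is natural to pick an extra stain by finding a free place in the spectrum, but spectrally distinct stains can still settle out together. The damage then reaches the original measurement.

Silver is the tempting candidate on your shelf, because its emission is well clear of iridium's. Yet extra particles in the iridium map could be counted as nuclei, making the tissue appear more cellular than it is.

Keep silver nitrate off these sections. Applied after the intercalator, as little as 10 µM can give flakes containing silver and iridium. This is a practical observation with no established explanation or proven workaround.

After the antibodies, wash twice in Tris-buffered saline and apply the intercalator for ten minutes. Wash once more for five minutes, dip in doubly distilled water, and dry overnight at room temperature. Rescale pan-cytokeratin, CD44 and fibronectin between their 0.5th and 99.5th percentiles, clip to between zero and one, and average those that stain well. Use that image to measure tissue area. If it leaves gaps, stain the same section with hematoxylin and eosin after scanning, and align the pictures.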